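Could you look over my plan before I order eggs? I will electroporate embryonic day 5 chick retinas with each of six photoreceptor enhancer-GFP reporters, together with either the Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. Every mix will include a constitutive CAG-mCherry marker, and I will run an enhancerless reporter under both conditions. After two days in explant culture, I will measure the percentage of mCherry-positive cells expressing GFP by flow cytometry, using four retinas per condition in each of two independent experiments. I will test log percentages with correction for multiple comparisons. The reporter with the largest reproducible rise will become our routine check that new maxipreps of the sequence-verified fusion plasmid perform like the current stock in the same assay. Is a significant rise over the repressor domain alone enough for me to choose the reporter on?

The job you are giving this reporter is a narrow one. It has to respond reliably to your current fusion stock, so that a poor maxiprep shows up as a weaker response in the same assay.

Your mCherry-positive cells will include progenitors, young photoreceptors and other early neurons, and only some will come through culture and dissociation to reach the cytometer. The GFP percentage could therefore rise because the enhancer becomes more active, because cells change fate, or because GFP-negative cells divide less or are lost. That would matter a great deal if you were claiming that Onecut1 regulates the enhancer directly, particularly as a rise caused by a repressor is probably indirect. For comparing preps, though, any of those routes can serve, provided it depends on the fusion and repeats.

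So consider what could raise the percentage without depending on the fusion. The Engrailed domain might have effects of its own, but it is present in both arms. Electroporation will vary between retinas, but scoring within the mCherry population removes much of that, and four retinas per condition will show you the remaining scatter. The fusion might act on the basal promoter or backbone, but you would see that with the enhancerless reporter, which you have sensibly included under both conditions. Nonspecific toxicity from the current stock is conceivable, though I would not expect it to produce a large, repeatable rise with particular enhancers while leaving the others alone.

There is also the chance of picking a lucky winner among six. Correcting for multiple comparisons and requiring the rise in two independent experiments makes that unlikely. The winner's effect may be somewhat smaller next time, simply because you chose the largest, but that should not stop a strong responder from being useful. Log percentages suit a comparison of fold changes, and the plasmid's identity is already settled by sequencing, so the assay does not have to establish that too.

Yes, a significant rise over the repressor domain alone, reproduced in both experiments and read against your enhancerless control, is enough to choose on. I am fairly confident the design will find a suitable reporter if there is one among the six. Go ahead and order the eggs.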